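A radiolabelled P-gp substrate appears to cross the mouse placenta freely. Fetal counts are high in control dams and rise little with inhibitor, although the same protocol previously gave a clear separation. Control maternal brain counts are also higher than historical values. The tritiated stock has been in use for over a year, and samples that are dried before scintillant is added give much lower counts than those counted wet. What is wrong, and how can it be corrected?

Much of your tritium is almost certainly now in tritiated water, probably through exchange or radiolysis during storage. Water enters the fetus and brain regardless of P-gp, masking the inhibitor effect, and evaporates when samples are dried.

Count equal aliquots of stock wet and after drying, and run radio-HPLC against unlabelled standard.

- If the stock loses counts or shows extra peaks, replace it or repurify it to at least 97 to 98 percent. Evaporation alone removes the water but leaves nonvolatile breakdown products.
- If the stock is clean, spike it into blank tissue and process it both ways. Loss here implicates sample handling, so dry more gently and before adding solubiliser.
- If both pass, metabolism is releasing the label in vivo. Use a more stable label position, carbon-14, or unlabelled drug with LC-MS/MS.

You may be able to salvage retained samples by freeze-drying and recounting with quench correction, treating maternal plasma identically. The separation should reappear, but regard it as provisional because dry counts are not necessarily parent drug.

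Before another full cohort, confirm in two or three nonpregnant mice that control brain counts are back to historical values. Store the new stock in aliquots as the supplier directs, usually in ethanol, check its purity before each study, and prepare aqueous dosing solutions on the day.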